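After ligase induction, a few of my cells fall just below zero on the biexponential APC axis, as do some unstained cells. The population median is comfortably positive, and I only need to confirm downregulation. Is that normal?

Yes, that's normal. The cytometer subtracts a baseline from each measurement, so cells with little or no APC signal scatter on both sides of zero, and compensation can widen that spread. Your unstained cells show the same thing, and the biexponential axis is designed to display it.

Keep those events in, since removing them would push the median up and understate the downregulation. Compare median APC in live single cells with and without induction at the same settings, subtract the unstained median from each, and report induced as a percentage of uninduced. Avoid the ordinary geometric mean, which can't handle negative values. A consistent drop across replicates is the confirmation you need.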